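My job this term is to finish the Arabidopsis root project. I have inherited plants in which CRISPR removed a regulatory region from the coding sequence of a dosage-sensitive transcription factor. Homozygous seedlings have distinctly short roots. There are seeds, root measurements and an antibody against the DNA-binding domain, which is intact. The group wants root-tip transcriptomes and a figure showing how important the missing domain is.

Most people would simply sequence homozygotes beside wild type, and the short roots make that tempting. But I would be matching gene copies without knowing the protein dose. A factor that can no longer restrain its own transcription might accumulate two- to threefold, leaving roots longer than the weakened protein could support at its usual level.

Crosses take time, so I will order a null line today and cross it to the deletion and to wild type. Then I will immunostain equivalent root-tip cells and compute (mutant − null)/(wild type − null) for homozygous and deletion-over-null seedlings. The genotype nearer one goes into the main figure and transcriptome comparison.

I still want root lengths from both. If deletion-over-null plants have less protein and shorter roots, while null heterozygotes look nearly normal, the homozygotes were probably compensating. If one copy gives too little protein, I will also compare it with those heterozygotes.

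I am borrowing this concern from a single animal factor. Should my homozygotes have normal protein, they will do.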